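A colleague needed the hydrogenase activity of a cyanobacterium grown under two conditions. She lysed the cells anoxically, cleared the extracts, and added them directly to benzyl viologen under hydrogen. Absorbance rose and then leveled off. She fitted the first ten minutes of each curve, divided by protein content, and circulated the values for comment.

These values may be substantial underestimates. Untreated extract often gives out early even when air is carefully excluded, and a ten-minute fit may capture mostly lag.

The main correction belongs before the assay. She should exchange each supernatant into anoxic buffer on a desalting column, remeasure protein, and dilute to 0.5 mg/mL while adding fresh reduced glutathione to 2.5 mM. Both steps are needed, since the column alone improves the rate without keeping it up. With both, a peak about twice as high and activity lasting past two hours are plausible. Support for those expectations is limited, so she should confirm them on one extract given neither step, the column alone, or both.

She should then collect about 200 minutes of data and give slopes for 0–30 minutes, the fastest half hour, and 120–150 minutes. Her plateau does not prove that the enzyme died, because extracts can also reoxidize the dye. Adding hydrogenase-free extract to prereduced viologen will show whether that is happening.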